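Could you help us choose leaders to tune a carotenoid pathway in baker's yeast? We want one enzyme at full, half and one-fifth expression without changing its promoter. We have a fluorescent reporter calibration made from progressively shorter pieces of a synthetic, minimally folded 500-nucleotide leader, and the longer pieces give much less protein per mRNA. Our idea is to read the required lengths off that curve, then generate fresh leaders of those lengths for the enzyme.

First establish that length is what your calibration measures. Minimizing folding can enrich short C-rich motifs that repress yeast initiation. They accumulate in longer pieces, so a fresh leader of equal length could give quite different expression.

1. Plot repressive motif counts against length, and check whether your pieces begin with different sequences, which may affect ribosome recruitment.

2. If either varies, rebuild the calibration. Keep about 45 cap-proximal nucleotides and the start context identical, inserting length between them. Exclude repressive motifs and upstream start codons, including across junctions. Prohibiting neighboring cytosines is an untested fallback that eliminates both implicated motifs.

3. Select for low pairing and varied short subsequences, checking every version within its complete mRNA. Watch for A-rich tracts, which can slightly raise output.

4. Verify transcript starts and remeasure protein per mRNA, including two independent designs at one length.

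Budget for only about a halving between 50 and 500 nucleotides. That estimate has narrow support, so check it with your enzyme. Length may deliver your middle setting, but one-fifth will probably need another element, such as a separately calibrated hairpin.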